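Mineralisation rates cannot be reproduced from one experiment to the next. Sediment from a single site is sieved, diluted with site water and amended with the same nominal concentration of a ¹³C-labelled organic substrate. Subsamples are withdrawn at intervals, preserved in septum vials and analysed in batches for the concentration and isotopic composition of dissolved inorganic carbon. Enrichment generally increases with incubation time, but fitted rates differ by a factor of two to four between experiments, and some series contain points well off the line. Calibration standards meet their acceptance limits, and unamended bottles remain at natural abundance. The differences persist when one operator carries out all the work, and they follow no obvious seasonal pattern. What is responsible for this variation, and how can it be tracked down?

My best bet is that the vials change between sampling and analysis, through incomplete preservation or CO₂ loss. Even a heavy dose of mercuric chloride may leave cells respiring leftover substrate, which lowers the fitted rate if early vials are affected and raises it if late ones are. That could explain both stray points and differences between batches, and neither fresh standards nor unamended isotope values would reliably reveal it. First plot existing rates and residuals against storage time, and fit excess ¹³C amount, since delta alone depends on the background carbon pool.

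Then fill a dozen vials from one freshly labelled slurry and analyse triplicates after 0, 2, 7 and 21 days, alongside identically stored bicarbonate standards. Rising excess ¹³C means surviving microbes, so filter at 0.2 µm, refrigerate and retest the preservative, as sediment and sulphide can bind mercury. Falling or erratic concentrations suggest leaks or carbonate precipitation. Use fresh septa and inject filtered sample into sealed, helium-flushed vials containing phosphoric acid, then analyse promptly.

In future runs, immediately freeze an unpoisoned aliquot at every time point, including zero, and measure the remaining labelled substrate. Exclude and report vials whose excess ¹³C exceeds substrate loss times labelled carbons per molecule by more than measurement error. Shortfalls are normal because carbon also enters biomass and other products, so small failures can slip through.

If the vials are stable, suspect the slurry next. Solids content, sediment holding time and oxygen supply all change rates, so dispense while stirring, normalise to dry mass, fix the preincubation time and monitor oxygen. Also check the actual dose by measuring organic carbon in the stock, and freeze single-use aliquots.

Finally, run two independently prepared experiments from one collection. If they agree while separate collections differ, the site is probably patchy, and you should pool several cores each time.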